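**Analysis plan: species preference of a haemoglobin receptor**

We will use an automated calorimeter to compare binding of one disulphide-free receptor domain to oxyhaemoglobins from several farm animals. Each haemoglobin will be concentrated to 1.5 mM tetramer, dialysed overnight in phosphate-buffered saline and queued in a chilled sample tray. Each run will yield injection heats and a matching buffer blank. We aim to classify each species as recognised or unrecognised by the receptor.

Flat traces can reflect handling when millimolar oxyhaemoglobin stands overnight without reductant, even chilled, probably because oxidation damages binding surfaces. Blank subtraction cannot correct this. We will therefore amend the preparation, dialysing all proteins with fresh 1 mM β-mercaptoethanol, using that dialysate for blanks and keeping queues short. Any negative from unprotected material will be scored as inconclusive and repeated with fresh, protected proteins. Because support comes from a single receptor system, we will check preparations with a known binder. Species will be classed as unrecognised only after confirmation by pull-down.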